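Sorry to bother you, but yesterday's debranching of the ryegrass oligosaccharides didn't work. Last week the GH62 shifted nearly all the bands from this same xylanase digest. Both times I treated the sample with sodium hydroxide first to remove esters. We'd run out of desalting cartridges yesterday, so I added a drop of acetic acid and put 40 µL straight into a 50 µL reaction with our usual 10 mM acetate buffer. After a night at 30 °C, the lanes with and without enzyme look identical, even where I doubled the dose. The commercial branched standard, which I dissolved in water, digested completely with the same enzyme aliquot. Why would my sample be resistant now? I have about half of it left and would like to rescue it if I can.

Most likely your sample is still alkaline. A drop of acid may not have neutralised the hydroxide, and 10 mM acetate can't compensate. Your standard, in water, escaped this. The oligosaccharides are probably fine.

1. Spot 1 µL of the failed reaction on pH paper, which also catches an acid overshoot.
2. Adjust the remaining sample to last week's reaction pH with dilute acetic acid or NaOH.
3. Digest a small portion with fresh enzyme in 50 mM buffer, alongside another spiked with branched standard.
4. If the spike survives at the correct pH, salt is the next suspect. Dilute fivefold or wait for cartridges.

You can probably rescue yesterday's leftover reactions too by correcting the pH and adding fresh enzyme.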